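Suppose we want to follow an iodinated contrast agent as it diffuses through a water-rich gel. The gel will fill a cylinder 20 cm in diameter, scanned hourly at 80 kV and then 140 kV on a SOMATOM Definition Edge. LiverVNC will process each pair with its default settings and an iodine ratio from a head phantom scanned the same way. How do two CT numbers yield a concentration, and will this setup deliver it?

Let the gel contribute B HU at both energies, as a water-like material approximately does. Iodine at concentration c adds kc at high energy and rkc at low energy:

H = B + kc and L = B + rkc.

Across concentrations, L plotted against H has slope r, the dual-energy ratio. Subtracting gives

c = (L − H)/[k(r − 1)] and B = (rH − L)/(r − 1).

Both answers depend on r, which shifts with object size as the beam hardens. LiverVNC allows for this by assuming that the entered ratio is head-derived and applying iodine's size adjustment. Trouble arises with calcium in an abdomen: its ratio shifts less, so it is overcorrected, and sequential scans give c about a fifth too low. There, the correction must be off and r measured at the subject's size.

Here the solute is iodine, the acquisition is sequential and the ratio comes from a head phantom, so the software's assumptions all hold. Keep the correction on and read each hour's concentrations from the iodine map.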